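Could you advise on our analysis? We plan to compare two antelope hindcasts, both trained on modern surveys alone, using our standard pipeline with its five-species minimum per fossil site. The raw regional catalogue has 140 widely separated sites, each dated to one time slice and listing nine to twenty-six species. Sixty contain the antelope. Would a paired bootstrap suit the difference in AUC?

Most reviewers would ask whether test fossils leaked into training, but modern surveys rule that out. The other candidate is your entry requirement, since admitting only the best records can leave an untypical set. Excluding species-poor sites can strip out places predicted unsuitable, pushing specificity and AUC down and sensitivity up with no change in the model.

For that to happen, something has to be excluded. Your shortest list has nine species, so all 140 sites pass, and the scores are exactly those of the raw catalogue.

Run the pipeline as it stands and use the paired bootstrap. Draw sites with replacement, score both models on each draw, and report the AUC difference with its interval.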